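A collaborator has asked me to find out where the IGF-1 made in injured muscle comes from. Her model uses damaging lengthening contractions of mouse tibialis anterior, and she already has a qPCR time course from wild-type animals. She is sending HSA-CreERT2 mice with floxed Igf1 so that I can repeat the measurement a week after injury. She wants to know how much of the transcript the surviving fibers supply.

A quick experiment with tamoxifen throughout recovery could credit surviving fibers with transcript made by repair cells. Injury wakes satellite cells, whose differentiating offspring activate HSA and may lose Igf1, probably even before fusing. The resulting drop would combine both sources.

So my five daily doses must end fourteen days before injury, while those cells are still dormant, with nothing afterward. I'll establish deletion efficiency, e, in uninjured muscle. Then I'll map the remaining transcript by in situ hybridization, marking new fibers with embryonic myosin on day 7.

Surviving fibers can also acquire intact nuclei. I'll approximate that fraction as 1 − e × N0/N1, using nuclei per fiber without injury (N0) and after it (N1), remembering that nuclei lost to damage would make this an underestimate. If survivors re-express much Igf1, unchanged qPCR cannot exclude them as a source.

I'm extrapolating from sparse overload evidence on which labs differ. I'll check sorted myogenic cells, including differentiating ones, between days 3 and 7, and wait longer before injury if tamoxifen has caused recombination there.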